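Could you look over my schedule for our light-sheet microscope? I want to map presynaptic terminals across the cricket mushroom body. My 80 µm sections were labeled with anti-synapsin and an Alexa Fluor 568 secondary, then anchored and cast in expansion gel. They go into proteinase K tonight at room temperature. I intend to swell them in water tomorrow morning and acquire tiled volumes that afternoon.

Digested tissue can still bind antibodies, so you can replenish signal that processing removes and swelling dilutes. Imaging tomorrow risks dim terminals on a light sheet too. Move your booking back at least four days.

Wash out the protease with PBS and repeat your original primary incubation. Wash, add secondary at 1:250 for two days at 4 °C, wash again, and only then expand.

The gain can be substantial, but the evidence is qualitative. Check it against a once-stained gel and a control never given primary, using matched settings.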